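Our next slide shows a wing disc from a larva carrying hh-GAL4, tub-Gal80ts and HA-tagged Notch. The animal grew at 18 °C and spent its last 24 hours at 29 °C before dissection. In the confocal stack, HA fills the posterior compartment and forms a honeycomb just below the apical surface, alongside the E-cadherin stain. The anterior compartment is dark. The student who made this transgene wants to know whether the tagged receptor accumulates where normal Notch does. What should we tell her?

Begin by asking how long the protein has had to travel. When Gal80ts has been inactivated for only about two hours, expression can appear in a few isolated cells, and the new Notch is still in endoplasmic reticulum puncta around the nucleus. An apical image could then mislead you into calling the disc blank or the protein mislocalised. You would search the entire cell depth, and you could follow those cells' protein outward with a chase at 18 °C.

This larva, however, was warm for a full day. That is ample time for expression to spread across the compartment and for the honeycomb to build up, and her question concerns where the protein accumulates. So we read the picture in the ordinary way.

She should set background from the anterior side, compare the height and outline of the HA signal with normal Notch in control discs, and repeat this in several animals. If the patterns agree, she can conclude that the tagged receptor reaches its usual subapical position. She needs no shorter induction for that.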